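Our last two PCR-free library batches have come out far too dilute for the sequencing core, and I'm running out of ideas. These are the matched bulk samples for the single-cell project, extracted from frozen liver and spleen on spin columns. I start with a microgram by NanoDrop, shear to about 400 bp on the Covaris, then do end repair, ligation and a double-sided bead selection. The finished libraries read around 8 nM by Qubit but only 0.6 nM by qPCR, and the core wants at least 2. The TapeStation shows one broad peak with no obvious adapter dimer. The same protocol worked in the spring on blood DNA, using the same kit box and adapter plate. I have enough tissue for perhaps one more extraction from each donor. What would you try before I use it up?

I'd clean up any leftover DNA and test ligation before extracting again. The gap between Qubit and qPCR suggests that under a tenth of your fragments carry both adapters.

The likeliest cause is carryover from the tissue preps, such as guanidine or ethanol, inhibiting end repair or ligation. Liver and spleen also yield plenty of RNA, which inflates NanoDrop readings. Treat with RNase A, clean with 1.8× beads, elute in 10 mM Tris, and measure your microgram by Qubit dsDNA assay. The next suspect is ligase, buffer or adapters that have deteriorated since spring, which means replacing them.

First, repeat the qPCR at 1:10,000 and 1:100,000 alongside a spring library. If that also reads low, suspect the assay. Otherwise, prepare the spring blood DNA, untreated tissue DNA and cleaned tissue DNA side by side, using expendable tissue if necessary. If only the untreated sample fails, cleanup is your fix. If blood fails too, replace the reagents and adapters. If only blood works, check the unsheared tissue DNA for degradation, and try a repair step with gentler shearing.

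Keep the existing libraries. Concentrating them fourfold to fivefold may just reach 2 nM if the core accepts the volume. Failing that, four or five PCR cycles should rescue them, at the cost of more duplicates and indel errors in your bulk reference.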